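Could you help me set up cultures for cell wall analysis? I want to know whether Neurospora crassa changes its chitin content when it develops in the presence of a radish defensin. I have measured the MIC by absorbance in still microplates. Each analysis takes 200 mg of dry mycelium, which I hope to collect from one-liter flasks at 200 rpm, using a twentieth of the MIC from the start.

Hold off on MIC/20 until you have weighed some treated cultures. An antifungal protein present from inoculation can be far more potent in strongly shaken flasks than in still wells. Growth can vanish at around a sixtieth of the MIC and remain scant below a hundredth, even in richer, more heavily seeded medium. That is not established for your defensin or for Neurospora, so check it this way.

Prepare eight of your one-liter flasks with the medium, volume, inoculum and shaking you will ultimately use. Leave one untreated. Give the others MIC/16, MIC/32 and so on through MIC/1,024. Dry and weigh the mycelium at your intended harvest time. If all treated flasks are bare, move lower, and if none is inhibited, move higher.

Repeat a dose that reduces growth but leaves a workable harvest. Divide 200 mg by its yield per flask and round up to size each replicate, then confirm that relative biomass holds in the full run.

Briefly treating established mycelium would save material, but your question concerns walls built under continuous exposure, so keep dosing at inoculation.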